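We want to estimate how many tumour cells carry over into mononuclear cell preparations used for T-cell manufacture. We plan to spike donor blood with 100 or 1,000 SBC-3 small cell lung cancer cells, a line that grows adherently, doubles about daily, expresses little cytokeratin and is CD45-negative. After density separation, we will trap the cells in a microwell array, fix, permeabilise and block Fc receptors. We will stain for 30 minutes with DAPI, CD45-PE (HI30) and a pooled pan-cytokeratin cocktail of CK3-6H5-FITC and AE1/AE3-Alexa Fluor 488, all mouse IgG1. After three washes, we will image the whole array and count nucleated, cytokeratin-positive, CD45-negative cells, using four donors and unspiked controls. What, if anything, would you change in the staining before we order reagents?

A tumour cell counts in your scheme only if its cytokeratin is visible, and you have chosen a line that expresses little. Any dim cell you miss will look like a cell removed by the separation, making the preparation appear cleaner than it is. Unspiked controls reveal false positives, but cannot reveal that loss.

Pooling the antibodies is sensible, since FITC and Alexa Fluor 488 add together in one channel. Their shared mouse isotype is harmless with direct conjugates, although amplifying with an anti-mouse secondary would also light up the CD45 antibody on leukocytes. Fc blocking should handle much of the monocyte binding, and suitable filters should keep PE out of the green channel. Longer staining might help a little, but cannot supply missing antigen.

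Fixation also raises green autofluorescence, just where your weak signal sits. Permeabilisation lets small, unbound dyes escape, and washing can dislodge cells as well as antibody. These effects argue for a bright identifier that stays attached and does not depend on cytokeratin.

Because you add the tumour cells yourself, you can label them before they meet the blood. A fixable, amine-reactive far-red dye binds cellular proteins covalently and should survive your processing. Daily division will barely dilute it during a same-day experiment. It is unlikely to alter cell density appreciably at a modest dose, and quenching and washing should prevent free dye from labelling leukocytes. Monocytes that swallow labelled debris should still be CD45-positive.

I would order that dye, label the SBC-3 cells just before spiking, and count nucleated, far-red-positive, CD45-negative cells, keeping the cytokeratin cocktail as a secondary description. Before the four donors, load a known number of labelled cells with mononuclear cells directly onto an array and count them before and after staining, to measure label retention and washing losses together. I am confident that this is a sounder way to measure carryover of this line, though how many cells cytokeratin alone would have missed remains unknown until you compare the channels.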